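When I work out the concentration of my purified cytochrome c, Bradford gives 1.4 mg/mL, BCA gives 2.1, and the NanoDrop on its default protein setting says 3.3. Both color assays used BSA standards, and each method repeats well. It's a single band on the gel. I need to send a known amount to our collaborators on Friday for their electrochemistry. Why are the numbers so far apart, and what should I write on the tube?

Label it with the concentration from the heme spectrum. The NanoDrop assumes 1 mg/mL gives an A280 of 1, but cytochrome c gives nearly 2 because heme absorbs there. Bradford and BCA both respond differently to it than to BSA. I'd expect roughly 1.7 mg/mL, but measure it:

1. Dilute an aliquot tenfold in neutral phosphate buffer.
2. Add a few grains of fresh dithionite and scan, checking that more doesn't raise the sharp 550 nm peak.
3. Divide A550 by 29.5 mM⁻¹ cm⁻¹ (1 cm path) and multiply by ten. For horse protein, 1 mM is 12.4 mg/mL.

For an unusual cytochrome, use the pyridine hemochrome assay instead. Write the concentration in µM, "by reduced A550", the buffer and date, and send material that hasn't seen dithionite.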